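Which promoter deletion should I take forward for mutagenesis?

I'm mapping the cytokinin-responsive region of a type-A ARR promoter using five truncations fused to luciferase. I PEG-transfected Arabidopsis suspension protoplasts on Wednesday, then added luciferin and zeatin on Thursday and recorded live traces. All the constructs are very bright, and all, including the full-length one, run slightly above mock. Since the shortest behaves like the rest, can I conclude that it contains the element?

Not yet. Your full-length reference barely responds, so you could hardly detect a deletion that abolished the response.

Suspect the wait until Thursday. Luciferase produced overnight without hormone probably covered up most of the induction. High background squeezes every construct's ratio toward one, and rescaling to baseline cannot reverse that. The cells' own targets typically still respond, which you can verify by qPCR.

Repeat the series within a day. Six hours after the washes, with cells kept around 25°C, divide each sample into at least four wells per condition and add 200 µM D-luciferin. Measure every 5 minutes for an hour, check that paired wells match, then apply 1 µM trans-zeatin or mock and carry straight on for up to 10 hours. Compare post-treatment curve areas by both ratio and difference, because truncation can change basal activity too.

That interval derives from a single culture, so check 4, 6 and 8 hours versus overnight using the full-length construct. Once it separates clearly from mock, mutate the region whose removal loses induction.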